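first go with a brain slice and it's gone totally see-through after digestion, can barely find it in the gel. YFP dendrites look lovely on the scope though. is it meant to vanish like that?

Yes, it's meant to vanish. Digestion and detergent break up the proteins and remove the lipids that scatter light, leaving something that is mostly water and optically matches the gel. YFP is fairly resistant to proteinase K, so a clear slice with lovely dendrites is just what you want.

To make it easier to find and image:

1. Put the dish on a black background and light it from the side to see the gel edges. Blue light with an orange viewing filter, or a fluorescence dissecting scope, should show the tissue itself.
2. Trim the spare gel into an asymmetric shape so you can tell which side is up. Next time, photograph the slice before digestion and trim while you can still see it.
3. If you need anatomical landmarks, stain with DAPI at about 1 µg/ml in PBS for 30 minutes, before the water washes. The gel shrinks in salt but swells back.
4. For full expansion, use three to five changes of deionised water, about 20 minutes each, until it stops growing. Pipette the liquid off by hand, since an invisible gel is easily sucked up, and lift it on a coverslip with a soft brush.
5. Mount it with the tissue nearest the objective, wick away excess water and use polylysine-coated glass to stop drift. Keep it covered so it doesn't dry, and take a low magnification overview to navigate by.

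If you ever see dendrites at low power but can't focus on them at high power, the gel is probably upside down, with blank gel using up your working distance. For measurements, get the expansion factor by comparing the same landmarks before and after, expecting roughly fourfold with the standard recipe. Between sessions, keep the gel in PBS in the dark at 4°C and expand it again when you need it.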